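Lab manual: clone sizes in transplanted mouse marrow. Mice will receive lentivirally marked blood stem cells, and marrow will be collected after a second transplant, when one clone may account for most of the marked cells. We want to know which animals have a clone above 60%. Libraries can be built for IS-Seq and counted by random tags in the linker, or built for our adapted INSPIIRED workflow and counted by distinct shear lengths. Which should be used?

Choose IS-Seq with the linker tags, known as unique molecular identifiers (UMIs). In lentivirus-transduced HL60 cells, shear lengths can make a 75% clone look like about 50% even after statistical correction, which would put an animal on the wrong side of our threshold. The adapted workflow can also nearly lose an occasional site there. In mouse marrow these are risks to check, so the procedure includes calibration.

1. Build the libraries as IS-Seq specifies, with two random 6 nt blocks flanking an exactly matched anchor. The tags let you count starting molecules, whereas read counts can be skewed by uneven PCR.
2. Align with BWA and set the mapping-quality threshold to 0. Require the first three genomic bases to match exactly, optionally require a 60 bp match, and merge sites within 7 bp. Copy all of this before changing anything, because the recovery benefit belongs to the full package.
3. Dilute a single-copy mouse clone into polyclonal marked mouse DNA at 100%, 75%, 50%, 10%, 1% and 0%, with 250 or 500 ng per library. This reveals which count is most accurate in our material.
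4. Calculate each site's share of all UMIs, all reads and all shear lengths. If the shear-length share is far below the read share, suspect saturation or PCR bias and let the mixtures decide between them.
5. Run the leading samples through the adapted workflow too, filtering the same BLAT alignments at 95%, 80% and no identity cutoff. Inspect sites that jump or differ between pipelines, since a successful control does not guarantee recovery of other sites.
6. Retain shear lengths for clones at 1–10% if the mixtures support this, because in HL60 they usually beat UMIs in that range.
7. Allow for some remaining undercount, which in HL60 reaches about ten percentage points for large clones. Once the mixtures confirm the UMI counts, score animals above 60% as positive and mark those at 50–60% as possibly over the threshold.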